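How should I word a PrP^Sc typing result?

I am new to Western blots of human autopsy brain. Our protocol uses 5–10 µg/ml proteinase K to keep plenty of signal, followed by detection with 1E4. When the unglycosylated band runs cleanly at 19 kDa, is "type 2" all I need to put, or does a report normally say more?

From that blot, write: "Unglycosylated band at 19 kDa with 1E4; type undetermined," and add the enzyme concentration, time and temperature. Do not call it type 2, even provisionally.

With 1E4 at 5–10 µg/ml proteinase K (PK), type 1 can give a 19 kDa band, and its familiar 21 kDa band dominates only above 25 µg/ml. Largely PK-sensitive abnormal PrP can also give the lower band, as can non-CJD brain, faintly, on overexposed film. One unconfirmed explanation is that 1E4 prefers a short fragment that stronger digestion destroys. A sharper gel will not help.

To get a type, find out which band lasts:

1. Split the homogenate equally and incubate with 0, 5, 10, 25, 50 and 100 µg/ml PK for one hour at 37 °C.
2. Treat known type 1, known type 2 and non-CJD tissue identically.
3. Probe parallel blots with 1E4 and 3F4.
4. Locate the doses where those controls show 21 kDa, 19 kDa and no signal, respectively. Type only there, which normally means 50 µg/ml or higher. This is the step that matters most.
5. Trace your sample upward through the doses. A lasting 19 kDa band that 3F4 also detects supports type 2. One replaced by 21 kDa supports type 1. Suspect mixed types only when both bands last.
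6. If the signal dies away near 25 µg/ml and 3F4 is negative, leave it untyped and consider PK-sensitive PrP^Sc. Follow up with immunohistochemistry, PRNP sequencing, phosphotungstate enrichment with and without PK, or thermolysin histoblotting, using non-CJD tissue for comparison. A five-step 1E4 ladder points instead toward variably protease-sensitive prionopathy.

The evidence is limited, especially for the PK-sensitive pattern, and the frequency of mistyping is unknown. Enzyme activity, buffer and tissue load may also move the cutoffs, so trust your controls over my numbers. The problem has not been shown with 3F4 after stringent digestion.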